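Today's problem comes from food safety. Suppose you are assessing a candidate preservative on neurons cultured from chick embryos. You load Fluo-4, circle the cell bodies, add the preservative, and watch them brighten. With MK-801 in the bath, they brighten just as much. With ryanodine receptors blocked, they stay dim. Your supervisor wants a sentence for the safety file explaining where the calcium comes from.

You may feel that two inhibitors have given you the same answer. But you read both in the same place! The soma has plenty of stores, whereas NMDA receptors sit mostly on dendrites, outside your circles. Considerable influx could be going unseen. For now, write that the somatic rise requires stores and that NMDA receptor involvement elsewhere is unresolved.

Then go back and focus on the processes. Using baseline images, make one mask for somata, one for neurites, and one for everything cellular, and check that each responds to NMDA. Neurites need their own mask because bright somata swamp an average. Run a concentration series with no blocker, MK-801, store blockade, and both. Subtract background and read (F − F₀)/F₀, with F₀ as baseline, at about one and five minutes.

Above all, before you say there is no influx, measure entry itself, because the dendritic explanation is only an inference. Give ⁴⁵Ca with the preservative for ten minutes, wash in ice-cold calcium-free buffer with 2 mM EGTA, lyse, and count. Subtract each blocker's own control. If MK-801 removes the extra uptake, NMDA receptors are involved, though perhaps indirectly.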